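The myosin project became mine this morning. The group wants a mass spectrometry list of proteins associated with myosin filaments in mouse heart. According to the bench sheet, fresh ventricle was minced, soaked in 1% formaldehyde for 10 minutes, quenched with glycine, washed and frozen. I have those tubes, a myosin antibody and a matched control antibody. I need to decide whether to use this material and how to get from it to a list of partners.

A hasty verdict would write off good samples because "filaments" and "1% formaldehyde" appear on the same sheet. That combination is a concern when purified filaments are treated in solution, since they can lose their order and clump within 10 minutes. If I were treating isolated myosin, I would start with about 1 mM BS³ and compare its X-ray scattering with that of untreated protein.

But the sheet says the formaldehyde went onto pieces of ventricle. The myosin was still inside cells, where crowding probably holds proteins in place, and the reagent was quenched and washed out before any extraction. Limits meant for purified protein do not govern tissue fixation. I will use these tubes and follow the ordinary workflow.

1. I will pulverize the frozen tissue, keeping each heart separate as a biological replicate.
2. I will extract it in cold lysis buffer with protease inhibitors, sonicate it and spin out the debris, saving some of the input.
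3. I will check by blot that myosin is extracted and that the antibody can still capture it, because fixation can mask epitopes.
4. I will divide each extract equally between the myosin antibody and the control antibody, then wash both sets of beads identically.
5. I will elute in SDS buffer and heat at 95 °C for about 20 minutes to reverse the cross-links, since I only need protein identities.
6. I will reduce and alkylate the proteins, remove the detergent, digest with trypsin and run the samples in randomized order.
7. I will filter identifications at a 1% false discovery rate and keep proteins that are consistently enriched over the control.

My report will describe these as proteins associated with myosin in fixed tissue, whether directly or through a neighbor. Nothing here calls for new hearts or a different reagent.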